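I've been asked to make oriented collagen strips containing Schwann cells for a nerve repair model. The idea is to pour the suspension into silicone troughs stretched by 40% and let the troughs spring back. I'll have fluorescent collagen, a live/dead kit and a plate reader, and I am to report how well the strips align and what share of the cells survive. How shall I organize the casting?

My instinct is to let the strips firm up before touching the clamps, but that buckles the fibrils. Alignment comes from turning short, new fibrils while the mixture is still partly liquid, at around five minutes.

Survival could be at stake too. Embryonic hippocampal neurons released from 50% stretch after 30 minutes at room temperature mostly stain live at two hours, and mostly die by day 3. That isn't established for Schwann cells or for 40%, so I need to check mine, and a same-day stain won't tell me.

I'll photograph the fibrils right before release and after setting. Seeing none at first means I'm too soon, and long ones that buckle mean I've overshot. If I have to move the time, my first try will be the earliest that aligns well.

My comparison strip will be unstretched and wait just five minutes, since a long wait might hurt it too.

So I'll release at about five minutes, allow 30 minutes at 37 °C, add medium, and report survival from day 3 staining and a metabolic assay.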